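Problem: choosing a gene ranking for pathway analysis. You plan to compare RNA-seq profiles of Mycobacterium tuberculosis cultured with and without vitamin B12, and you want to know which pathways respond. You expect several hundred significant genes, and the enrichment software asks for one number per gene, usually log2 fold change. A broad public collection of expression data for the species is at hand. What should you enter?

Enter fold changes, but check whether you need a second ranking. Genes that vary widely across conditions change more, which slants this species' enrichment toward perennially variable pathways.

From the public collection, obtain each gene's standard deviation of log expression, with the dependence on its mean removed. If this correlates positively with absolute log2 fold change among significant genes, regress it out, separately for increases and decreases, and repeat the enrichment.

The adjusted version hasn't been shown to be more accurate. Report both, corroborate gained pathways independently, and don't write off lost ones.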